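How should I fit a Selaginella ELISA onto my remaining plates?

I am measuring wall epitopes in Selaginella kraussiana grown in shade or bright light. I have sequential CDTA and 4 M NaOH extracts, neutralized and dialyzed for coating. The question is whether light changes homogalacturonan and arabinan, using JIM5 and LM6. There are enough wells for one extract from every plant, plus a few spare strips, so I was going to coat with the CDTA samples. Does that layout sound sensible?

Coat the main plates with the NaOH extracts, for JIM5 as well as LM6. Spikemoss walls give up these pectin epitopes mainly in alkali, and an ELISA can only detect what was extracted. Your layout could produce two sets of nearly blank wells and a false conclusion that pectin is scarce under both light levels.

Although NaOH strips methyl esters, JIM5 can still recognize homogalacturonan afterward. How well it does varies among labs, so run LM19 alongside it to catch unesterified chains.

Use the spare strips for CDTA samples from both treatments, since support for this pattern is limited beyond one species. With unsaturated, blank-corrected absorbances matched for starting wall mass, compute NaOH / (CDTA + NaOH) for each antibody. Leave CDTA out only if the value is consistently close to one.

Confirm odd signals using graded doses of a specific degrading enzyme and a buffer control. If everything is faint, check sugars in the original walls, both extracts and the residue. Do not interpret alkali JIM5 readings as native esterification.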